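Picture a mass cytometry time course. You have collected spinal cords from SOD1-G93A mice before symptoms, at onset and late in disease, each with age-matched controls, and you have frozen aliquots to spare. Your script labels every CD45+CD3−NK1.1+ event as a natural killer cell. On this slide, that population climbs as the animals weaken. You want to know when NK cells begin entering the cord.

Before dating their arrival, we have to find out who they are. Once these mice are symptomatic, NK1.1 can appear on microglia and on CD45-high F4/80+ myeloid cells. You might blame sticky antibody, but the microglia also raise Klrb1c, the gene for NK1.1. They appear to make the protein, so neither metal tags nor Fc block will rescue that script. You cannot even safely relabel the curve "innate lymphoid cells."

First, make sure the panel covers viability, CD45, CD3, NK1.1, CX3CR1, CD11b, F4/80, NKp46, CD49b and CD49a. Use your spare aliquots if necessary.

Second, and this matters most, divide the live cells by lineage while ignoring NK1.1. CX3CR1+ cells with intermediate CD45 are microglia, and those with high CD45 are macrophages. CD45-high cells lacking CX3CR1 are possible lymphocytes. Inspect F4/80 in both CD45-high groups to catch myeloid cells. Don't throw out everything with CD11b, or you will lose mature NK cells.

Third, read NK1.1 in each group against that group's background.

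Fourth, reserve the name NK for nonmyeloid CD3− cells bearing NK1.1, NKp46 and CD49b. Split off type 1 innate lymphoid cells with CD49a, and tally CD3+NK1.1+ presumptive NKT cells apart.

Fifth, do the accounting at each age. Multiply each group's cell count by its positive fraction, then subtract control from diseased. Divide that difference by the summed differences, and you have the group's share of the rise.

Finally, verify. Display the script's original events on CD45 against CX3CR1. Stain sections for NKp46, with spleen alongside, and assay Klrb1c in myeloid cells sorted from a separate sample.

Please do run those checks, because the evidence comes from few animals in one model, and laboratories disagree. Meningeal NK cells, or ones that have lost NKp46, can also be overlooked. If the corrected curve still climbs and the sections agree, you can start discussing timing.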